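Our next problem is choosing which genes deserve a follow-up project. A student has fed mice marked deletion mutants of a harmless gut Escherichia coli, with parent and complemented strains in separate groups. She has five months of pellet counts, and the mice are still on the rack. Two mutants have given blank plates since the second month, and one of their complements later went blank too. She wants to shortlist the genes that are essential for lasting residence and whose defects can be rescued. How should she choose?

Plate gut contents at necropsy before making that shortlist, including those from every mouse with blank plates. Pellets measure shedding. A strain missing from them for two or three months can remain inside, sometimes at ten to a hundred times the fecal detection limit. She could therefore call a dispensable gene essential, or reject a complement that matches the parent internally. At one common endpoint, she should separately weigh, homogenize and selectively plate contents from the proximal small intestine, ileum, cecum and colon. Then she can rank genes by CFU/g, fraction of mice positive and rescue within each segment.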